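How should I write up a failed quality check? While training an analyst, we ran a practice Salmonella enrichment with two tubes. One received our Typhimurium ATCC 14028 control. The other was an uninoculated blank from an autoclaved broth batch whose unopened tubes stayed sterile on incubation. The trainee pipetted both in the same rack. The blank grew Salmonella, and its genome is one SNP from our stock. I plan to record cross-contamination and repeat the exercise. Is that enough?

Record it as cross-contamination, correct the handling and repeat the exercise.

A close match to ATCC 14028 needs more investigation when the isolate comes from a patient, a food or the environment. Descendants of the strain circulate outside laboratories and can have the same core genome as a freezer stock, so such a specimen might have contained the organism before it reached the bench. Dismissing it on the match could erase a real case or food source.

Your isolate came from sterile broth to which no specimen was added. There was no outside material to carry a circulating descendant into the tube, and the matching culture was being pipetted beside it. The handling history identifies the source, and the sequence agrees. You have no need for exposure interviews or a search for acquired plasmids.

Check the labels, review tip changes and tube opening with the trainee, and disinfect the rack, pipettes and work surface. Repeat with fresh materials, keeping the positive control apart and handling it last. Close the record under your normal procedure once the blank stays negative.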